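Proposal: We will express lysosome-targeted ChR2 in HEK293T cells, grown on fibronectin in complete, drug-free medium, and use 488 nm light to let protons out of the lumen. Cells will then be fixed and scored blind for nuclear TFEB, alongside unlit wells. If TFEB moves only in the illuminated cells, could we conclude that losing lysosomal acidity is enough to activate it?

Review: The proposal infers a change in a compartment from what a channel conducts, although a pump is working in the same membrane. Opening a channel moves charge, which can ease the electrical load on such a pump. The extra pumping may then exceed the leak.

Here nothing inhibits V-ATPase, and cations leaving through ChR2 probably relieve the voltage that opposes it. That explanation is unproven, but in these cells ChR2 does acidify lysosomes, over roughly 70–150 seconds, and it also drives TFEB into the nucleus. The applicants would credit their result to a loss of acidity that they had never shown.

Proton permeability does not predict an opsin's effect while V-ATPase runs, and ChR2 alkalinises only once the pump is blocked. I recommend the lysosomal chloride pump NpHR3.0, tagged with mCherry and stimulated at 594 nm. Coexpress lysosomal pHluorin, image it with dim 488 nm light, and confirm brightening over one to three minutes. Whether NpHR3.0 moves TFEB is unknown, and it also alters chloride and voltage, so report any translocation as accompanying the measured pH rise.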